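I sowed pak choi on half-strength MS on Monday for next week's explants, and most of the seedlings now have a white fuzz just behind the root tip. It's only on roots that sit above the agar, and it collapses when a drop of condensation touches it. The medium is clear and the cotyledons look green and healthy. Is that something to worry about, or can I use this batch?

Those are almost certainly root hairs, and the batch is fine to use. Brassica seedlings make a dense coat of them, starting just behind the root tip. They stand out on roots growing in humid air and flatten when wetted, exactly as you describe.

Mould would usually start from a seed coat or a spot on the medium and spread across the agar in longer, tangled threads. If you want to check, look through the closed lid with a dissecting microscope. Root hairs are straight and unbranched, and leave the very tip bare.

Do keep an eye on seedling age, though. Pak choi cotyledons generally regenerate best at about four or five days after sowing, before the first true leaves expand, so Monday's seedlings may be past their best by next week. Either cut them early or sow another batch timed for your cutting day. Take each cotyledon with 1 to 2 mm of petiole, keeping clear of the shoot apex.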